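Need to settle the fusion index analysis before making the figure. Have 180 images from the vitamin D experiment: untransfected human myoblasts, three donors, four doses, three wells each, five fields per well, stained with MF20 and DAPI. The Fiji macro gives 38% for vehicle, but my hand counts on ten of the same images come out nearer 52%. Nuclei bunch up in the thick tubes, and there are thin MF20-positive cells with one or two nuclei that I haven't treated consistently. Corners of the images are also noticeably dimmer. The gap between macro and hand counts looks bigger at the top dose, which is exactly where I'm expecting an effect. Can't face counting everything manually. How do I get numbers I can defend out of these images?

I'd fix the macro and validate it against a small, blinded hand count. It probably merges clustered nuclei, undercounting most where fusion is greatest, which could hide your effect. Your hand counts may also be inflated by those thin cells.

First, define fusion index as nuclei in MF20-positive cells with at least three nuclei, divided by all nuclei. Report the percentage in any MF20-positive cell separately as differentiation index.

Correct both channels for uneven illumination with BaSiC or a flat-field image, or crop every image identically. Segment nuclei with StarDist's pretrained fluorescence model in Fiji, then assign them by centroid to an MF20 mask made with one thresholding rule. Fill nuclear holes in that mask, and check overlays for touching cells being joined.

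Tune on your ten images, freeze the settings, then hand count twelve fresh ones with coded filenames, one per donor and dose. Plot the differences against dose. Agreement within about five percentage points with no dose trend is a reasonable target. If clumps remain inseparable, use the fraction of DAPI area inside myotubes, validated the same way.

Pool counts within wells, average wells within donors, and analyze dose with donor as a block (n = 3). Show each donor on the figure, and check total nuclei too, since vitamin D can alter proliferation.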